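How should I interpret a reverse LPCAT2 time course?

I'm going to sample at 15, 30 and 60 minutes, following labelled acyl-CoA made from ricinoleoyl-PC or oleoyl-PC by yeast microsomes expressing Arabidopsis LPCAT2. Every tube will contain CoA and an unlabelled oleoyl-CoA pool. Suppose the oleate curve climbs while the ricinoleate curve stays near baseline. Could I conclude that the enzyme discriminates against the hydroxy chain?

No. That flat curve is expected even though ricinoleate comes off PC faster. In this yeast system it accumulates almost wholly as free acid, regardless of your unlabelled pool, and extraction carries it into the chloroform. Oleate mostly stays as acyl-CoA, so your two curves capture very different shares of the product.

At every time point, isolate and count the chloroform layer's free acid by TLC, and add it to the acyl-CoA from the aqueous layer and protein. Subtract empty-vector samples handled likewise, then compare the slopes of those summed curves.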